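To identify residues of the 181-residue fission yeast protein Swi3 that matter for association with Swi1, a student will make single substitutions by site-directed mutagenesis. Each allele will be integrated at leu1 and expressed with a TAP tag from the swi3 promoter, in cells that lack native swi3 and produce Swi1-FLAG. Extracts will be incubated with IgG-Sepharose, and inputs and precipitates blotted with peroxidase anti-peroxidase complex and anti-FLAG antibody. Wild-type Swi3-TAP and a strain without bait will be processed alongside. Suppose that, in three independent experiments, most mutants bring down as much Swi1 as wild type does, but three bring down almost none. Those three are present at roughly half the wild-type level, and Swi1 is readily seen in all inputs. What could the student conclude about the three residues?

The amount of Swi1 recovered depends on how much bait is present and how well that bait associates with it. The three mutants are less abundant than wild type, which could reduce recovery by itself. However, half as much bait should bring down roughly half as much Swi1, whereas these bring down almost none. The shortfall is too large for abundance to explain, and comparing Swi1 with the TAP signal in each precipitate expresses this directly. Swi1 is available in every input, the no-bait strain defines background binding, and the result is reproducible. The many unaffected mutants also show that Swi3 tolerates substitutions elsewhere.

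A substitution can disrupt association either by removing a contact or by disturbing the fold that presents the binding surface, and co-precipitation does not distinguish these. The modest drop in abundance could reflect altered folding or the loss of a stabilising partner.

The student can conclude that all three residues are important for Swi3 to associate stably with Swi1, although they need not touch Swi1 directly.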